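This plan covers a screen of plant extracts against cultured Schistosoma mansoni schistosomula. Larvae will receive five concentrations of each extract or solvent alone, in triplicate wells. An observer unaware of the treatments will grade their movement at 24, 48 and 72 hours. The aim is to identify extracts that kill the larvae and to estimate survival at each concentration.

The customary analysis would count larvae graded motionless as dead. We will not do so, because paralysis earns the same grade. Juvenile liver flukes can survive days of complete immobility at about a thousand times the motility IC50. That evidence is limited and gives no correction factor for schistosomes, so we will measure viability directly.

Movement grades will be compared with solvent wells from the same time point, and any fitted IC50 will be labelled as motility inhibition.

Immediately after the last grading, the same larvae will be washed, stained with fluorescein diacetate and propidium iodide, and imaged in both channels. Dye concentrations and timing will first be validated for this species, requiring untreated larvae to stain green and heat-killed larvae red.

Survival will be 100 × larvae showing green without red / larvae examined, with counts per well and ambiguous larvae listed separately. An extract will be called lethal only where staining confirms death, however potently it stops movement. Wells lacking a valid stain will have survival recorded as undetermined.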